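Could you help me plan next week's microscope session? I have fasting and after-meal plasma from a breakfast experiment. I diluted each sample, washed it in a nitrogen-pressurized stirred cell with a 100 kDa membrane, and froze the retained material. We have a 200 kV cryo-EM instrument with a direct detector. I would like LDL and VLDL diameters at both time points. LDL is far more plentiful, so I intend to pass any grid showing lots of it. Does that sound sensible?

A cryo-EM image superimposes everything through the ice, so an abundant particle can still be hidden. Your membrane, like a spin filter, retains immunoglobulins, fibrinogen and some albumin despite washing. Their granular background obscures LDL, and your rule would reject good grids.

Start with pilot movies at about 0.55 nm per pixel, −5 µm defocus and 32 electrons/Å², and align the frames. Pass thin vitreous ice with discernible VLDL, meaning filled spheres of roughly 30–80 nm without a bilayer. Accept granularity, label 18–25 nm candidates as putative LDL, and expect only occasional small vesicles. Set image numbers from the pilot counts.

For clearer VLDL, run both time points through a 35 nm size exclusion column. That clears the background but also depletes LDL, so obtain LDL sizes by NMR or pilot a separate density ultracentrifugation.

The evidence for masking is qualitative and comes from one imaging setup. Check it on yours by comparing purified LDL in buffer with the same amount spiked into your retained plasma.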